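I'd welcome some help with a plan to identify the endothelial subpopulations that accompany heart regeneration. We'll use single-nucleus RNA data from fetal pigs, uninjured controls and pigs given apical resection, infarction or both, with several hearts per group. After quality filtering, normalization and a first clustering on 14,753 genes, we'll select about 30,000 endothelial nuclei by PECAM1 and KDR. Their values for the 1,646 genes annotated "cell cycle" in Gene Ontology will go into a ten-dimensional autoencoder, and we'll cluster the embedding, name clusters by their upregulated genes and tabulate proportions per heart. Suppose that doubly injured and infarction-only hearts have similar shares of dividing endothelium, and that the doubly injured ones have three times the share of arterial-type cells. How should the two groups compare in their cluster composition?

My first thought is that an embedding built on cell-cycle genes might see only division, leaving arterial cells mixed with other resting endothelium and making the groups look alike. For that to happen, though, arterial identity would have to leave almost no trace across 1,646 genes.

That seems unlikely. The Gene Ontology category extends far beyond replication and mitosis, including transcription factors, growth-factor signalling, Notch and TGF-beta components, and cytoskeletal regulators expressed in non-dividing cells. Arterial identity is itself tied to Notch signalling and cell-cycle arrest. Since most nuclei won't be dividing, an autoencoder has good reason to spend some of its ten dimensions on those differences, and 30,000 nuclei should be enough to resolve them.

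I therefore expect similar shares in the dividing clusters, but a larger share of an arterial-type cluster in doubly injured hearts, approaching threefold, with correspondingly fewer nuclei in the other resting clusters. Imperfect separation could soften that ratio. I would name clusters using upregulated genes from the whole transcriptome, looking for GJA5, HEY1 and DLL4, so that the arterial difference is recognised as a change in subtype and not read as extra proliferation.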